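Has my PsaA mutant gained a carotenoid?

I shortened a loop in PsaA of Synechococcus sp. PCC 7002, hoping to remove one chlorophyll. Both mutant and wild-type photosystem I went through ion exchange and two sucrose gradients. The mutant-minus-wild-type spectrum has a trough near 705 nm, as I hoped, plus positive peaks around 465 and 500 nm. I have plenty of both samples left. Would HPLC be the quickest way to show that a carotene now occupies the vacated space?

HPLC cannot settle this yet, because extraction mixes integral carotenoids with any that are loosely stuck to the complex. Loose carotenoid can remain in unequal amounts after two gradients, and an excess in your mutant would give positive peaks at 350–520 nm. One extra carotene per monomer contributes roughly 2% of the red maximum, rivaling your intended chlorophyll change. Desalting is unlikely to help. The useful test is whether the peaks withstand another gentle gradient.

1. Measure an aliquot of each band against a matched blank, with absorbance near 0.8 at 680 nm.
2. Mix the remainder with an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside.
3. Load both onto fresh 10–30% sucrose gradients in that buffer. Centrifuge together in a swinging-bucket rotor for 12 hours at 240,000 × g. Do not strengthen the detergent, since that could extract integral pigments.
4. Take the same oligomeric band from each tube and repeat the measurement.
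5. Correct the baselines and calculate S(λ) = N × A(λ)/Q, where A is absorbance, Q is its area over 550–750 nm and N is chlorophylls per monomer. Losing one chlorophyll lowers the mutant's scale by about 1%.
6. Compute mutant minus wild type for each stage and overlay the curves.

That overlay is what answers your question. Peaks that vanish beside a steady 705 nm trough indicate loose carotenoid. Peaks that diminish need a further gradient to see whether they plateau. If the trough changes too, investigate damage or free chlorophyll. Peaks that retain their size and shape, beyond the variation among wild-type preparations, are worth taking to HPLC or structural analysis using the repurified material.

Experience with this check is limited, so three gradients are no guarantee. A real but weakly held carotene could also wash out, so show both stages if that possibility matters to you.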